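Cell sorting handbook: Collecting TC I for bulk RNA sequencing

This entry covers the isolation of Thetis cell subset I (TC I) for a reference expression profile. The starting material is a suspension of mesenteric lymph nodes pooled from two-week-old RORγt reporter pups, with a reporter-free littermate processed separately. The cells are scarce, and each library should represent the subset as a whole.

The customary sort takes RORγt+ MHCII+ CXCR6− cells and then splits them into subsets. TC I make so little RORγt that this sends nearly half of them to waste and skews the library toward the brighter cells. An RORγt-Cre fate map leaves most of the lost cells unlabelled too.

1. Select live CD45+ singlets to remove debris and stroma.
2. Reject cells bearing TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C or high Siglec-F, because they belong to other lineages.
3. Take CXCR6− events to leave lymphoid tissue inducer cells behind.
4. Take MHCII-high events with no RORγt requirement. This step matters most, since it retains the dim cells.
5. Collect everything that is NCAM1+ against a fluorescence-minus-one control. NCAM1 distinguishes TC I from conventional dendritic cells.
6. Inspect the reporter, using the littermate to define background. A little over half should be positive, and a value near 100% suggests an inherited RORγt gate.
7. On the first run, sequence some reporter-negative cells separately to confirm their identity. Repeat this for any new reporter, age or tissue, or during inflammation, because the gate is not established there.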